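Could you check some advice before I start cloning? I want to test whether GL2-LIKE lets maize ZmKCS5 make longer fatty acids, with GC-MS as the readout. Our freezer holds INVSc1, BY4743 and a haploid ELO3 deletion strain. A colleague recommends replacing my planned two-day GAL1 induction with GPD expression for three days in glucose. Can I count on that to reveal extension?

Yes, in either of your diploids. Under that regime, ZmKCS5 with GL2-LIKE makes 30:0 in both INVSc1 and BY4743. Your original protocol in INVSc1 would roughly double the very long chain fatty acids while leaving the limit at 28:0, making GL2-LIKE appear to affect quantity alone.

Leave the deletion strain in the freezer, because the pair gives no extension there even with GPD. Also, expect 30 carbons rather than the 34 that maize reaches, since the ceiling in yeast does not set the plant's limit.

Build high-copy GPD plasmids for both genes. Transform INVSc1 with the pair, with each gene alone and with empty vectors, then grow all four strains in selective glucose medium at 30°C for the full 72 hours. Keep the promoter, sugar and timing together, as it is the combination that is known to work.

Make sure your GC-MS picks up a trace of spiked 30:0, and assess chain length separately from yield. Report 30:0 found only in the pair as extension, and use BY4743 for your confirmation.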